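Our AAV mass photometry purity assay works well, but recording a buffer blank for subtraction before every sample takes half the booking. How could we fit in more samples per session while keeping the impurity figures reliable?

I'd drop the blank before every sample and record one per buffer at the start and end of the session. The ratiometric processing already removes the static glass background, so a blank only tells you how many events come from buffer, surface and noise. If that number is small and steady, a shared blank does the same job.

Check this first using the blanks you already have. Reprocess a few sessions with just the opening blank, or the average of the first and last, and compare the impurity figures with your originals. If the differences are within your replicate scatter and no pass or fail decisions change, switch over. Keep the recording time, field of view and analysis settings identical, and subtract counts within each mass window before calculating percentages.

No blank corrects for background from the capsids themselves. On bare glass in PBS, intact AAV8 can give broad counts below 2 MDa, probably from brief surface contacts, and other serotypes need checking. If you count that region as impurity, replot your existing runs with negative masses included. Suspect this background if the spreads on both sides of zero track capsid unbinding. Subtracting the negative side isn't a reliable fix, so confirm by analytical ultracentrifugation before reporting fragments.

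Match the blank to the final drop, including the poloxamer carried over from the formulation, since surfactant can contribute low-mass events. Record another whenever the buffer or coverslip batch changes. If your old blanks vary mainly between slides, run one per slide. You can still catch a dirty well by watching the live image for a few seconds while focusing on buffer, then moving on if it looks busy.

As a starting rule, accept shared blanks when their counts in the impurity window are below about a tenth of the counts at your specification limit. Keep a same-well blank for borderline lots and very dilute samples, where buffer background matters most. If the closing blank fails, repeat the samples since the last good one, and in long sessions add a midpoint blank to limit that risk.

For more time, clean slides and fit gaskets beforehand, bring buffers to room temperature, and leave the analysis until afterwards. Make the final dilutions just before loading, though, and keep your full recording time, because 100 impurity events already carry about 10% counting error. That should get you close to twice the samples per booking.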